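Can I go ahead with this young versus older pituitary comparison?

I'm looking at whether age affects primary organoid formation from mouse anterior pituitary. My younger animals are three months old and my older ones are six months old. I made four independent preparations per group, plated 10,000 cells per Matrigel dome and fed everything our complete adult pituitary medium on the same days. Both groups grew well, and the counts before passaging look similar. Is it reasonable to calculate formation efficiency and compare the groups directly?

Best answer: Yes, go ahead with the counts you have.

An age comparison in that medium becomes misleading when one group is neonatal. The factor-rich adult formulation holds back organoid formation by cells from week-old pups, which pulls the result toward no difference. For that experiment, you would also grow both ages with just RSPO1, EGF, a p38 inhibitor and cholera toxin added to the supplemented base.

Your mice are three and six months old. Both groups are adults, growing in a medium established for adults, so the neonatal problem gives you no reason to add another condition.

For each dome, calculate percentage efficiency as 100 × organoids ÷ cells seeded. Average the domes from each preparation, which leaves four independent values per age. Plot those values and report the difference between means with a confidence interval, using Welch's t-test if you want a test. Do your normal staining to confirm that the structures are SOX2-positive and hormone-negative.

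If no difference emerges, say that you detected none under these conditions, and let the interval show how large a change remains plausible.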